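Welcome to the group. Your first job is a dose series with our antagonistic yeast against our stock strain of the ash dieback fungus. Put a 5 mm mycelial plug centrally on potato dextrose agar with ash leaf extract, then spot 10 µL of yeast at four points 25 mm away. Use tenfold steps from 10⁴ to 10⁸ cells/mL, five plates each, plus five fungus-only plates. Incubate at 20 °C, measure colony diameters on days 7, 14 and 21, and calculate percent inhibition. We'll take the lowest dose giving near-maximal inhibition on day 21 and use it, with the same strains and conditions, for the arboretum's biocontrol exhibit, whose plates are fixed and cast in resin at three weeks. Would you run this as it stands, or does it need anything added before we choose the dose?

Colony diameter tells me how far the fungus has spread, and it would shrink whether the yeast secreted an inhibitor, used up nutrients or acidified the agar. That would trouble me if I were claiming a mechanism or predicting protection of trees. But the exhibit needs a visibly restrained fungus on this medium, and any of those causes delivers one.

Could the measurement hide differences between doses? The spots receive about 100 to a million cells each, and the yeast will multiply, so low doses may catch up by three weeks. A flat curve would still be a usable answer, because day 21 is exactly when the display plates are fixed. Even the lowest dose has enough cells to establish each spot reliably. If the controls reached the rim early, percent inhibition would be understated, but the treated colonies would still rank in the same order. Slow growth is the opposite worry with this fungus, yet the ash extract supports it, the yeast is only 25 mm away, and the fungus-only plates will show directly how much contrast there is.

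What else might make a colony small? A weak plug could, but five plates per dose and three measurement dates should expose an odd one. Volatiles drifting from other plates could contribute in principle, though they should matter little beside four yeast colonies under the same lid. I also wonder whether the fungus is merely delayed and would later overrun the yeast. Fixing and casting at three weeks makes that irrelevant, and there is no change of strain, medium or temperature between test and display.

The experiment is effectively a rehearsal of the exhibit, so I am confident it can choose the dose. I will run it as it stands.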